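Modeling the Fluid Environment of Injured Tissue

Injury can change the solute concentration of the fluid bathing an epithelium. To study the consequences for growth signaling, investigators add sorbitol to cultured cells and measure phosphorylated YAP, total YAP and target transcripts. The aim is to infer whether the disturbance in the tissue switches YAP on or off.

The direction of YAP's response depends on osmotic intensity. Twenty minutes in 0.1 M sorbitol reduces phosphorylation through OXSR1, apparently independently of NLK, and target expression rises. Conventional doses of 0.2 M upward increase phosphorylation. Therefore, match the tissue: added sorbitol in mM approximately equals injured minus uninjured osmolality in mOsm/kg. Mouse colon regenerating after dextran sulfate sodium injury calls for only about 0.1 M, so conventional doses model the wrong response. Findings are sparse and differ among laboratories, so confirm the reversal with a dose series in each cell type.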